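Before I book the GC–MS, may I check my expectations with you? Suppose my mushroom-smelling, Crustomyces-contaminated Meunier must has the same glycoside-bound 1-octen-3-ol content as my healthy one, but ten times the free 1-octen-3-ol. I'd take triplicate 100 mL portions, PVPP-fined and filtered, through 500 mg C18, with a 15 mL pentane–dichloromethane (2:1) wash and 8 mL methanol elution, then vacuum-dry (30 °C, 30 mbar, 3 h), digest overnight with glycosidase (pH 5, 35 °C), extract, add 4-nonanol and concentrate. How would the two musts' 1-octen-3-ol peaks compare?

On the face of it, the peaks should match. Your preparation isolates the glycosides and measures what the enzyme releases from them, and both musts contain the same amount of bound 1-octen-3-ol.

What could undo that is carryover of the free alcohol. It will stick to C18 alongside the glycosides during loading, and any that reached the digest would be indistinguishable from the released compound. With ten times as much in the contaminated must, that could look like extra precursor.

But it would have to survive two steps. A 500 mg cartridge holds roughly half a millilitre to a millilitre of liquid, so your wash is some 15 to 30 bed volumes of a solvent that readily elutes a small alcohol like this while leaving the polar glycosides behind. Any trace reaching the methanol then faces three hours of vacuum drying. Although 1-octen-3-ol boils at around 175 °C, it is volatile enough for trace amounts to be largely lost on going to dryness, whereas its glycosides stay put. Even a tenfold excess should leave very little after both steps. The digestion and final extraction are common to both samples, and the 4-nonanol corrects for differences in final volume and injection.

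So the obvious reading holds. Expect about the same 1-octen-3-ol to 4-nonanol peak ratio for both musts, within the scatter of your triplicates, despite their very different smells.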